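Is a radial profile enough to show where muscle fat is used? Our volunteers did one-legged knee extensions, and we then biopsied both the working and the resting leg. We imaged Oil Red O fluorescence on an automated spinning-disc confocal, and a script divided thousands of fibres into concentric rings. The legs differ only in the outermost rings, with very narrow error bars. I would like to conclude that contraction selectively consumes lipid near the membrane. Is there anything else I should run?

Yes, run BODIPY 493/503 on spare sections before drawing that conclusion. Your rings can only divide up the signal that the dye supplies. Oil Red O overrepresents the outer part of the fibre, perhaps through membrane staining and a background that buries droplets. It can give an edge-only loss when BODIPY shows the middle losing about as much. Neither confocal optics nor a control leg rules this out, and thousands of fibres simply tighten the error bars around any bias.

You can keep most of your pipeline.

First, mount each volunteer's two legs side by side. Fix the cryosections, label them for fibre type and laminin, and add BODIPY for 20 minutes in darkness. Schedule the microscope so that everything is captured within about a day, because droplets can become harder to count later. Use the 488 nm line and say which emission wavelengths you collected.

Second, merge your rings into a periphery and a centre, placing the boundary at 2 µm and then at 5 µm. Hold thresholds constant and have the script return 100 × stained area / region area, together with droplet density and size.

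Third, check precision. Thirteen fibres per type per biopsy is a starting minimum, and repeated subsampling of your large set will show how many you need. Track some fibres across serial sections and compute 100 × SD / mean. Expect somewhere around 5–10%, and make sure that the difference between legs exceeds your own figure.

Finally, test the region-by-leg interaction with volunteers as the independent units. Significance in the outer rings alone does not establish that regions differ.

The case for BODIPY rests on little direct evidence, and electron microscopy does not always give the same regional picture, so add that if you can. If you cannot restain, write that peripheral staining was lower in the working leg and that central depletion could have escaped detection. Leave out the claim of selective use.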